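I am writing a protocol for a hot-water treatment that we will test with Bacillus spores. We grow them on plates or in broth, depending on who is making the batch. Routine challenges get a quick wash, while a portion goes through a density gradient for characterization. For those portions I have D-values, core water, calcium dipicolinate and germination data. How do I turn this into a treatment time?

Base the time on new measurements of the quickly washed spores. They survive wet heat better than purified spores from the same harvest, particularly after growth on plates, so your existing D-values are likely to give too short a hold. Core water, calcium dipicolinate and germination can all stay constant while purification lowers resistance. There is no established conversion factor.

1. Define each challenge preparation. Write down the growth format, washes, sonication, gradient steps and preheating. For comparisons between strains or treatments, clean every sample identically.

2. Document purity. Inspect for debris, clumps, vegetative cells and germinated spores by microscopy. Spin down a suspension at an OD600 of 50 and estimate supernatant protein at 280 nm. Expect roughly 0.3–0.8 mg/mL when crude, 0.1–0.2 after repeated washes and under 0.01 after a gradient. These readings cannot give you a kill time.

3. If purity will vary, divide at least two independent harvests into crude and purified fractions. Keep counts, cold storage and preheating equal so that they cannot explain a difference.

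4. Count survivors over time in the treatment liquid at the treatment temperature. Plot log10(N/N0), where N0 is the starting count, and read the time to your target directly. Use D = −1/slope and time = D × required logs only if the line is straight throughout.

5. Take the slowest-dying preparation you will use, probably the quickly washed plate spores. Add the load's heating lag and a margin for differences among batches.

6. Verify with that preparation at the coldest point, starting with enough spores to detect the full reduction. Measure again after any change in cleanup.

The evidence is limited to a few strains, mainly in dense aqueous suspensions at 90–93 °C, and the effect is not established at autoclave temperatures. Step 3 will show how much it matters in your system.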